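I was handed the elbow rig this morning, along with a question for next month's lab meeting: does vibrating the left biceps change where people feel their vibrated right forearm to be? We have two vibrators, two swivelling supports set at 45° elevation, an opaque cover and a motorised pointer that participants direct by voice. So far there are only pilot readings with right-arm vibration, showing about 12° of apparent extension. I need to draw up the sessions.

My first thought was that the left arm cannot matter, since it plays no part in answering. But the brain seems to compare spindle signals from aligned arms. With parallel forearms, I should expect left vibration to bring 12° down to 9–10°. With the left swung outward 90° at the same elevation, I should expect hardly any change. Posture could decide my answer, so I need both postures, each with left vibration on and off, randomised at least three times.

I will start each trial with both arms contracting their flexors at the test angle for three seconds at 30–50% effort. Then I will take a baseline, vibrate for 30 seconds at 80 Hz and 1 mm, and take another reading while vibration continues. The illusion lingers, so baselines must recover before I proceed.

My score is baseline minus vibrated elevation. My key test is whether the one-arm minus two-arm difference is larger when parallel. The expected size has thin support, so I will pilot these paired differences and plan for 2°.

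Could swivelling simply weaken the left stimulus? I will have people judge that arm in both postures, looking for similar illusions.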